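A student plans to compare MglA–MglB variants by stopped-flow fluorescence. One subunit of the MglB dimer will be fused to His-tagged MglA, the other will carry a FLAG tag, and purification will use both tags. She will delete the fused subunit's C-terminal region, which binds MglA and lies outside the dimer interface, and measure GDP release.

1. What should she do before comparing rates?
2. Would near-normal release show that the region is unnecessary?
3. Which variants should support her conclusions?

1. Hold every construct in assay buffer, at assay concentration and temperature, for one assay's duration, then gel-filter it and measure each peak's mass or subunit ratio. Tags establish composition only at capture.

2. No. This deletion partly breaks up the complex, freeing full-length MglB dimers, and release looks nearly normal although hydrolysis is clearly impaired relative to the tethered wild type. The missing helix might come from the freed dimers or from the full-length subunit still within complexes.

3. She should use those that stay intact and report the others as mixtures.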